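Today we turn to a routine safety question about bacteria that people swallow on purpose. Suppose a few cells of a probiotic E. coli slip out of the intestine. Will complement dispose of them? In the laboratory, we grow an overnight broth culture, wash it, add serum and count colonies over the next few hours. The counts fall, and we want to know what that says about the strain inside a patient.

It says less than you might think, because the growth medium can reverse the verdict. Cells raised in LB may die while the same strain, raised in M9 glucose, multiplies in serum. So grow it both ways, wash, and assay immediately. Divide the final count by the starting count, and judge safety on the higher ratio. A value above one means replication. Limited mouse evidence suggests that gut cells behave like the minimal-medium culture. Whenever you can, confirm this with bacteria taken from the feces of colonized mice, without culturing them first.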